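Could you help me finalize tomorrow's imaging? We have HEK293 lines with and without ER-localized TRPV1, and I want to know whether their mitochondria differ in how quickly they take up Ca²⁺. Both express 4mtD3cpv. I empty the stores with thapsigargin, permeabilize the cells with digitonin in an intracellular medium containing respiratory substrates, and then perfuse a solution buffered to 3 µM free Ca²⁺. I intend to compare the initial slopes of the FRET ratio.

Your plan is sound. A switch to mito-R-GECO1 is warranted when the only supply is a slow ER leak that scarcely moves matrix Ca²⁺. You are supplying 3 µM directly, which should drive a rise that 4mtD3cpv readily detects.

Record a baseline, exchange solutions quickly and acquire both channels about once per second. Divide background-corrected acceptor emission by donor emission, normalize to baseline, and fit the early linear segment before the sensor nears saturation. Compare those slopes across independent preparations, keeping permeabilization and flow the same for both lines.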